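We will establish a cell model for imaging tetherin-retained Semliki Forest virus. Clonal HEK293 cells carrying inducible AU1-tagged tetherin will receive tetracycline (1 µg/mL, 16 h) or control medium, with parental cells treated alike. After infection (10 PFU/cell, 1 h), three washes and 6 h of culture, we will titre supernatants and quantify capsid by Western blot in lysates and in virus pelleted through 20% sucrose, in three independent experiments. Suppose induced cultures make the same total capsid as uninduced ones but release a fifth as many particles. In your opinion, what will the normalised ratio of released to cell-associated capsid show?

Let's start with the capsid budget and give each culture 100 units. If uninduced cells release 10, they keep 90, and our ratio is 0.11. Induced cells then release 2 and keep 98, giving 0.020, or about 18% of control. If control release were as high as 30 units, we would compare 6/94 with 30/70 and get 15%. Tethered virions stay with the cells, so they leave our numerator and join our denominator.

Could induction supply far more tetherin than a cell would naturally make? It could, and that would limit claims about how strongly endogenous tetherin restricts this virus. But we are building a model for imaging retained particles, and the fivefold reduction is already given, so the expression level doesn't alter the arithmetic. Our parental cells cover effects of tetracycline itself.

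We might also wonder whether leftover inoculum pads both pellets and flattens the difference. To matter, it would have to rival the output of the induced cells. Three washes should leave a small fraction of the 10 PFU per cell that we added, whereas progeny by seven hours should number roughly hundreds per cell or more. Carryover should therefore be minor.

So, with bands in the blot's linear range, we should see the normalised ratio fall to about 0.2 of the uninduced value, or slightly lower if controls release a substantial share of their capsid. Parental cells should stay near 1. That correctly reports a roughly fivefold release defect with unchanged capsid production.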